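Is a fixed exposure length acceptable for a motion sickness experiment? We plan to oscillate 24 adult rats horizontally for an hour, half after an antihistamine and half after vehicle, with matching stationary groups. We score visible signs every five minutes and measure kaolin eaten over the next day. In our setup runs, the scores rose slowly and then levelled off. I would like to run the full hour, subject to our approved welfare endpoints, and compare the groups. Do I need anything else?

Your design is fine as it stands. Levelling scores would deserve suspicion in human volunteers, who can seem stable under sustained motion and then retch or vomit within seconds of first feeling nauseous. With people, you would have to stop before nausea or prepare for vomiting as a normal outcome.

Your subjects are rats, however, and rats do not vomit. That is why kaolin eating is used as an indirect sign of sickness in them. There is no sudden emesis to head off, so you need neither an earlier cutoff for that purpose nor an estimate of vomiting cases.

Run the whole hour, which gives every exposed animal the same dose of motion, and remove any animal that meets your welfare endpoints. Randomise treatment, keep the scorer blind to it, and measure baseline kaolin intake for several days beforehand. Collect and dry spilled kaolin so that it is not counted as eaten. Then model intake with motion, drug and their interaction, adjusting for baseline. The interaction tells you whether the drug reduces the intake caused by motion.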